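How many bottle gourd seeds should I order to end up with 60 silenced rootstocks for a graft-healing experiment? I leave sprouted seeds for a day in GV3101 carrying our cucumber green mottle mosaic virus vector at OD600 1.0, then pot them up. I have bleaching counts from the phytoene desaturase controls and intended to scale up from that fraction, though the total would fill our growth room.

Lower the soak to OD600 0.4 before calculating your order. A density of 1.0 suits leaf infiltration, but during a day-long seed treatment it can forfeit roughly three quarters of the attainable silenced rootstocks. Scaling up your present counts would build that loss into the budget.

Use a stock volume of final volume × 0.4 ÷ stock OD600, topping up with 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Keep the simple one-day soak, which can work without vacuum or additives.

Support for that exact optimum is thin, so first try replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0. Pair each with an empty vector to reveal paling caused by inoculation. Count healthy plants with bleached true leaves at about three weeks, and take the best yield per seed treated.

Seeds to treat then equal 60 divided by that yield. If it were 0.75, you would treat 80, with extra ordered for germination failures, graft losses and controls. Verify your own target's knockdown by RT-qPCR in graft-site tissue at grafting age.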